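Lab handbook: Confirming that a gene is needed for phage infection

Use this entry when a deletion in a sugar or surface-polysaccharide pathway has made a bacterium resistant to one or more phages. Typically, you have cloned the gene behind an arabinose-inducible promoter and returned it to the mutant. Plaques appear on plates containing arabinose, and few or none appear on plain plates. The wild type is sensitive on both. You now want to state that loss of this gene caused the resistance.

Before crediting the gene, give the same inducer to the mutant without it. Arabinose both switches on the promoter and changes the available sugar, and the sugar alone can reverse a metabolic defect.

1. **Plate the wild type, the empty-vector mutant and the complemented mutant together, each with and without inducer.** The wild type, even with empty vector, has no defect to suppress and cannot reveal this effect.
2. **Titrate every phage on all six lawns.** Phages using the same polymer can respond differently. Efficiency of plating is the test strain's titer divided by the wild type's titer on the same medium.
3. **Read the induced empty-vector mutant first.** If it stays resistant while the complemented strain becomes sensitive, credit the gene.
4. **If both become equally sensitive, repeat with a native promoter or a non-sugar inducer.** The original test is uninformative. If the sugar rescues partly, credit the gene only with the additional gain.
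5. **Examine the uninduced plates.** Promoters leak, so rescue here supports complementation, provided the empty vector gives none.
6. **Test the plain mutant on galactose and other sugars.** Rescue means that resistance depends on the medium, although the deletion still matters. Give any glucose used for repression its own controls, because it too can change infection.

Do not skip the control because the pathway map shows no bypass, since rescue can occur without a known route. A polysaccharide assay showing no recovery is no excuse either, because a little receptor may be enough for plaques.

Until the control is done, write that susceptibility returned in the plasmid-carrying mutant with inducer, and that an effect of the inducer itself has not been excluded.

The evidence for this effect is qualitative and comes from one strain background. Not every mutant shows it, and step 1 will tell you whether yours does.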